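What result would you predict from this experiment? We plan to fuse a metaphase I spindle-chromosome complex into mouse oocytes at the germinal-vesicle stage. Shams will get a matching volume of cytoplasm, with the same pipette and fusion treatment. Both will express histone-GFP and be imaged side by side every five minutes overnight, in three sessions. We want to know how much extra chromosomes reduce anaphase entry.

People will mention micromanipulation damage, but your shams go through the same surgery.

I'd look at the fact that every cell you score is watched by a method that can affect it. Whatever such a method changes looks like natural behaviour, and comes back in every repeat. A genetic line used to label fly neurons can apparently shorten their branches, possibly through toxicity, so brain after brain supports the wrong anatomy.

Your three sessions share their imaging as those brains share their label. I'd expect fewer anaphases in recipients, but the gap may overstate the chromosomes' own effect, or depend wholly on filming. There are hints of imaging-dependent failure in immature oocytes given metaphase II complexes, but with metaphase I complexes it remains a possibility to test. Light damage to the extra labelled chromatin is one untested explanation.

Side-by-side filming cancels nothing reliably if transfer makes oocytes more sensitive to it. Hold back half of the recipients and half of the shams from each batch in the incubator, reporter included. Score all four groups for polar bodies at the same time and check segregation on spreads. This is especially pressing if filmed shams mature below your usual rate. Until you have the unfilmed comparison, report any deficit as occurring under live imaging, and make no claim of an intrinsic arrest.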